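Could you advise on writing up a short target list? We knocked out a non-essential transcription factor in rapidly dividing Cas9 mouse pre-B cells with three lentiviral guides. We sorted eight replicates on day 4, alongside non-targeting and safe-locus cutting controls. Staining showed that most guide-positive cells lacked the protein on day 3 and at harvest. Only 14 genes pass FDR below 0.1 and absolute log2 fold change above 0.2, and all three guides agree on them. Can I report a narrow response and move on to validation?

Yes, go ahead. A short list is suspect when a dividing pool is first sampled a week or more after transduction. By then an early response may have faded, through compensation or overgrowth by cells that retain function. Reports of that are mixed, and anyone with only late samples should check by collecting earlier. You harvested on day 4, with the protein absent from most cells, so that concern does not apply.

Here is the plan:

1. Report the 14 genes with their effect sizes and show the agreement among guides.
2. Confirm that the changes hold against each control type, so that a general response to DNA cutting is excluded.
3. Validate them by RT-qPCR after an independent transduction, keeping the same schedule.
4. Look for binding near those genes if you want to argue for direct regulation, since even early changes can be indirect.

Describe the finding as a narrow response in these cells, under these conditions, on day 4. Give the fraction of protein-negative cells so that readers can judge your sensitivity to weak effects.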